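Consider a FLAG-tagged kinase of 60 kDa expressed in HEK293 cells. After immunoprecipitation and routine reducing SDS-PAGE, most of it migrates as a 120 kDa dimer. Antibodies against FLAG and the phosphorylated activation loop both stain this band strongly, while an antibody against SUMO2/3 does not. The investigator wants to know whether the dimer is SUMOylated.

Convert the dimer to monomers by prolonged incubation in loading buffer, and then probe for SUMO. An assembly that withstands SDS can conceal epitopes even on the membrane, presumably because some structure persists. Concealment is selective, so good FLAG and activation-loop signals cannot validate the SUMO negative.

Immunoprecipitate with N-ethylmaleimide (NEM) to protect SUMO, split the beads equally, and prepare one portion routinely as a reference. Heat the others in 2× SDS buffer (125 mM Tris-HCl pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT, bromophenol blue). Unvalidated starting points are 5, 15, 30 and 60 minutes at 95°C. Choose the mildest treatment that moves nearly all FLAG signal into monomer. The monomer must strengthen, since a fading dimer alone could mean protein loss.

Probe this sample beside the reference. A new SUMO band at 75–80 kDa that coincides with FLAG supports masking, and sensitivity to SUMO protease confirms its identity. A negative counts only if dissociation worked and a SUMO-positive control was detected. Evidence for masking is limited, so test each protein individually.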